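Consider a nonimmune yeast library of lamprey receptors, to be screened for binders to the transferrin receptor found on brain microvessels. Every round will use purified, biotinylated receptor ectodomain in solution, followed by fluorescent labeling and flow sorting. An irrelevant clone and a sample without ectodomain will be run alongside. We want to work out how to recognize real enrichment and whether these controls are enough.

Begin with what allows a yeast cell to survive selection. In plate panning, it survives by holding on to anything in the well. That matters for immune lamprey pools raised and sorted against brain microvessel membranes, which can initially give around threefold higher recovery on decellularized matrix than on live cells. An irrelevant clone on cells misses this, and a search for surface binders in such a pool calls for matrix subtraction each round.

Here the only selecting material is a purified protein in solution. Neither matrix nor a decellularized surface is present to capture clones. A yeast cell survives by fluorescing, and its signal is the sum of bound ectodomain, directly bound detection reagent and autofluorescence.

Each control follows from that sum. Leaving out the ectodomain measures the last two terms. The irrelevant clone, given ectodomain, shows how much sticks to yeast regardless of binding specificity. Because specific signal also rises with the amount of displayed protein, a display tag stain lets us compare yeast fairly. The steps are therefore the usual ones.

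1. Induce the library and the irrelevant clone, taking enough library yeast to cover its diversity several times.
2. Incubate both with ectodomain in PBS with BSA, keeping target in excess over displayed receptors. Carry a library sample without target through the same handling.
3. Wash cold, then label with fluorescent streptavidin and a stain for the display tag.
4. Set the gate using the controls, and collect displaying yeast whose target signal exceeds background.
5. Regrow and repeat, alternating detection reagents so that reagent binders gain no steady advantage.
6. Each round, divide the number of target-positive displaying yeast by all displaying yeast, and compare that fraction with the controls.

A fraction that rises only when ectodomain is present indicates enrichment. Proceed with the planned controls and no matrix step, then titrate individual clones against the purified receptor.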